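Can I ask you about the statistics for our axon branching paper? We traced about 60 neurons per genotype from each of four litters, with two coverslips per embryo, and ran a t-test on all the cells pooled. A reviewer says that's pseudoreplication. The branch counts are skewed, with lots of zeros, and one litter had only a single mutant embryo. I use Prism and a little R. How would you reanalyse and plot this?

The reviewer is right, because genotype belongs to the embryo, making embryos your replicates. I'd fit a negative binomial mixed model using R's glmmTMB package:

`glmmTMB(branches ~ genotype + litter + (1|embryo/coverslip), family = nbinom2, data = d)`

Make litter a factor and give embryos unique IDs. Report the branch count ratio with its 95% confidence interval. This model often accommodates the zeros, so add zero inflation only if DHARMa's checks support it. Keep the lone mutant, since unequal numbers are fine.

In Prism, a good alternative, and safer with few embryos, is to analyse embryo means by two-way ANOVA with genotype and litter as main effects.

Make a SuperPlot, with faint individual neurons behind large embryo means coloured by litter, and give neuron, embryo and litter numbers in the legend.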